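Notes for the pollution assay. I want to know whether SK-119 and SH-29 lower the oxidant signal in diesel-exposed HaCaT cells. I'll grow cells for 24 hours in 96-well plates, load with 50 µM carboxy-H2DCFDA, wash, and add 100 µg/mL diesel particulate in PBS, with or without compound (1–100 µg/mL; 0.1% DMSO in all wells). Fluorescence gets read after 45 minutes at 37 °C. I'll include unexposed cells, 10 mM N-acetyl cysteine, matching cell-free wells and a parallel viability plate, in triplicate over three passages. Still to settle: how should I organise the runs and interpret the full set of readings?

Let's ask what else could lower fluorescence. DMSO scavenges hydroxyl radicals, and 0.1% is about 14 mM. But every well gets the same amount, and HaCaT cells readily tolerate it for 45 minutes. It might trim our signal window, but it can't produce a compound dose response.

Diesel particles and compounds could also absorb light or fluoresce, which our cell-free wells address. Since the ester probe barely responds without cells, we should spike some of those wells with oxidised dye to reveal quenching. Interference only explains a result if its size approaches the drop seen in cells.

So we can go ahead. We put the full dose series and all controls on each passage's plate, neutralise the N-acetyl cysteine, protect from light and keep timing uniform. We subtract matching unspiked blanks, average triplicates, and calculate inhibition as diesel minus treated, divided by diesel minus unexposed, giving three independent values per dose. Diesel should raise the signal and N-acetyl cysteine should lower it. A dose-dependent fall with preserved viability and little quenching means the compound lowers the oxidant signal, though it doesn't identify the oxidant or mechanism. A fall matched by cell loss or quenching doesn't count, and a flat response with working controls means no detectable effect over 45 minutes.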